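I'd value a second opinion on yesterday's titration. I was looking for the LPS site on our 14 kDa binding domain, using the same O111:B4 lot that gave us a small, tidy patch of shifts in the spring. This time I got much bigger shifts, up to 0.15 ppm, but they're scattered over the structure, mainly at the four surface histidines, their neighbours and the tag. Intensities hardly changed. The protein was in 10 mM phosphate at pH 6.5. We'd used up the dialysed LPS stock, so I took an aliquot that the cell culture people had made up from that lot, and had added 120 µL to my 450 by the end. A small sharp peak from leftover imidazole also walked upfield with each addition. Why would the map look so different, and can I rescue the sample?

You almost certainly ran a pH titration. Imidazole moves upfield as it deprotonates, and surface histidines and a His tag are very sensitive around pH 6.5. The cell culture aliquot was probably in PBS or medium near pH 7.4, and at 21% of the final volume it would shift your weak buffer and add salt. The steady intensities suggest the protein is fine.

1. Ask what the aliquot contained and measure the sample's pH.

2. Dialyse into the original buffer using a 3.5 kDa membrane. Adjusting to pH 6.5 with microlitre additions of 0.1 M HCl is quicker, but leaves the salt.

3. Rerun the HSQC. The histidine shifts should reverse, leaving the spring patch if you added enough LPS. Check the stock concentration, since cell culture stocks are often dilute. LPS will not dialyse away, so treat this sample as your endpoint.

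4. If scattered shifts remain, add 120 µL of their diluent alone to 450 µL of fresh protein and use that as the reference. If the aliquot contained serum, start again, because serum proteins bind LPS.

Next time, dialyse protein and LPS in the same beaker, ideally with 20 to 50 mM phosphate. A trace of imidazole is worth keeping as an internal pH indicator.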